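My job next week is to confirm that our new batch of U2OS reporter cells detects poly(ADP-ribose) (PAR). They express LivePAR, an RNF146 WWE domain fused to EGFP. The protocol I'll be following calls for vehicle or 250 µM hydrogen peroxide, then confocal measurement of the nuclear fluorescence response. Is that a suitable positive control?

A dose this high would concern me with a WWE split-luciferase sensor, whose light output in U2OS cells is suppressed above roughly 50 µM after 30 minutes. But I'm measuring EGFP fluorescence, and LivePAR is known to report PAR at 250 µM peroxide. Conventional dosing is appropriate for this probe, so I have no reason to lower it or add a titration.

I'll treat at 250 µM as written, image treated and vehicle cells with identical settings, and score the nuclear response in the usual way.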